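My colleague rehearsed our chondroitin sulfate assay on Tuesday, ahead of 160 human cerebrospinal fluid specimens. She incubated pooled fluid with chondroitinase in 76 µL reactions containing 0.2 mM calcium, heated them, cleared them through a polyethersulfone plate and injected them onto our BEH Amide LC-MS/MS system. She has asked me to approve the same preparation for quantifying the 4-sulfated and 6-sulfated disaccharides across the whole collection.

I would request two changes. First, add 4 µL of 50 mM EDTA to each finished digest before heating, giving 2.5 mM, an excess over calcium. Heat already stops the enzyme, but EDTA is there for the column, which reportedly soon loses resolution without it. Her two isomers could then inflate each other's readings, which a brief rehearsal might miss. Second, switch to regenerated cellulose, because polyethersulfone and polypropylene plates can shed PEG-like polymers. Evidence for the protection is slim, so she should check isomer separation in her pool throughout the series.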